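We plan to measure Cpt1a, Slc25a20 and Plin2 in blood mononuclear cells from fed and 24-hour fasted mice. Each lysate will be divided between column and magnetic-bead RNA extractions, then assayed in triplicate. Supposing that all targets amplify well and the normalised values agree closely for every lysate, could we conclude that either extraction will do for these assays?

These are human fasting markers used in another species, and transplanted markers can mislead when their direction is taken as proof that a treatment worked. In these mouse cells, Cpt1a and Slc25a20 may not rise and Plin2 may fall, for unknown reasons. Someone confirming a fasting response should look for reduced Srebf1, Insig1 and Scd1, checking locally because reports conflict.

Your conclusion, however, requires no rise. Both extractions start from one lysate, so whatever fasting does to a transcript is present equally in both halves. Given close agreement, yes, either method will do for these assays over the range you tested.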